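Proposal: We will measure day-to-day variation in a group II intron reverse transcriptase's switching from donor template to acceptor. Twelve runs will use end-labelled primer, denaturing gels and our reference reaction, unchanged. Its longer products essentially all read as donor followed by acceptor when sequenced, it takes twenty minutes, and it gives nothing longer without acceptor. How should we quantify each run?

Review: Naming a product by its position overcounts it whenever something else travels alongside, as other fungal metabolites can with auxin on chromatography plates. Here that would require cDNAs made by jumps to a second donor, or by free primer starting at template ends. Both can reach the switched length without acceptor, and ordinarily call for sequencing.

Your reference reaction, however, already passes both the sequence check and the no-acceptor check, and you are keeping its conditions. Gel intensities therefore suffice. Divide the longer signal by the sum of longer and completed, unswitched signals. Count the slightly extended donor copy as unswitched, and exclude primer and incomplete copies.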